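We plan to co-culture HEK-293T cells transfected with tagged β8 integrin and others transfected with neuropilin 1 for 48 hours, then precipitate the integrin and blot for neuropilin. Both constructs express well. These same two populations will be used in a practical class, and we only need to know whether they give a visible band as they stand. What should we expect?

Putting one protein on each side can remove support that a complex needs, and so hide a real association. Likewise, purified trimers of the synaptic scaffold gephyrin fail to hold their partner collybistin through a sizing column unless lipids are supplied. Your integrin appears to need neuropilin in its own cell before it detectably captures any from next door.

That would mislead you if you were asking whether these proteins can ever associate between cells. But you are asking what these particular populations do, and a blank caused by missing support answers that correctly.

Expect no clear band, although the evidence is only qualitative. Run the mix as planned, with inputs and a no-bait control, confirm that the integrin was recovered, and take the blot as your answer for the class.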